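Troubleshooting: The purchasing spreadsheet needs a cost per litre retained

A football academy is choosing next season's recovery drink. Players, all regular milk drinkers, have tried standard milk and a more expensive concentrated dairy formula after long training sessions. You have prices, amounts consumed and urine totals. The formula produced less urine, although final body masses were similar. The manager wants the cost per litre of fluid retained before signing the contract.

Intake minus urine includes any water passed in stool, so it gives only an upper bound on retention. The overstatement may be larger for the formula. Concentrated dairy can be malabsorbed after exertion even by regular milk drinkers, and the bowel loss can consume the entire urine saving.

Fix the litres before pricing them:

1. Convert intake to water by deducting each product's solids.
2. Ask players about bowel movements after each session, including that evening.
3. State the loss that would erase the advantage. A mean saving of 100 ml, for example, disappears with roughly 110–135 g of extra stool per player.
4. If that is plausible, repeat both sessions and weigh all stools. Subtract urine, sweat, respiratory losses and stool water from water consumed, taking stool as 75–90% water.
5. Inspect each player's paired results, then divide serving cost by mean litres retained.

If the better buy changes across that range, tell the manager the choice is unresolved. Avoid applying a standard penalty to the formula. The evidence is sparse, and your players may absorb it well.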